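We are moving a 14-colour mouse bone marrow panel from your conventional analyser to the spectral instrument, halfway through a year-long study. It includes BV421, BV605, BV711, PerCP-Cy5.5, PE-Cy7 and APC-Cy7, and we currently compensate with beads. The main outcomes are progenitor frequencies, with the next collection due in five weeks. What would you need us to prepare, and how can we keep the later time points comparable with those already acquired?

If the conventional analyser remains available, I would finish the study on it, since switching halfway confounds instrument with time point. If you must move, five weeks is enough for a bridging comparison, and those six dyes should all transfer.

Please send us the full panel with clones, lots and dilutions, your staining protocol, and representative FCS files with their gating. For the first run, bring unstained marrow and a single stain for every colour, including viability, processed like your samples. Bring both cell and bead versions initially, because beads can give slightly different spectra. Tandem controls must use the same lots as the panel. Add fluorescence-minus-one controls for difficult gates, such as CD34, CD16/32 and Flt3.

Use the first two weeks to check titrations, unmixing and autofluorescence extraction. In week three, split stained marrow from six to ten mice spanning your expected range, and run it on both instruments the same day, collecting at least several hundred events in the rarest gate. Agree acceptable differences beforehand and assess each population with Bland-Altman plots, leaving week four for a repeat.

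Keep the clones, preparation and gating hierarchy unchanged, but redraw the gates, as intensities will not transfer. Freeze reference marrow aliquots for every later run, and acquire the next collection on both instruments if possible. If a population disagrees, keep it on the conventional analyser or apply a correction supported by the paired data.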